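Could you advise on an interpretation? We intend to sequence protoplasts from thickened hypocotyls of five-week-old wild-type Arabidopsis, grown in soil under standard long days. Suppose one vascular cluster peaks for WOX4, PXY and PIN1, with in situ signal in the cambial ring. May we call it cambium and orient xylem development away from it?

An identity drawn from a handful of genes fails if a second cell type expresses them in the same neighborhood. In debarked poplar, ray parenchyma can do exactly that, passing the in situ test and putting a lineage's end at its beginning. Results there vary by lab, which is why one checks against microdissected ray, vessel and fiber transcriptomes.

For that to happen, the plant has to make rays, and normally grown Arabidopsis doesn't. These genes are also established cambial markers in your species, so the ordinary reading holds without microdissection. Label the cluster cambium and run your proposed trajectory from it toward the differentiating xylem.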